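FSL FAST is meant to sort brain MRI scans into tissue types. I read that starting it from standard probability maps biases the labels, apparently toward white matter, and that averaging many scans preserves some of that bias. So an assumption imposed on every subject makes an error that numbers won't cure.

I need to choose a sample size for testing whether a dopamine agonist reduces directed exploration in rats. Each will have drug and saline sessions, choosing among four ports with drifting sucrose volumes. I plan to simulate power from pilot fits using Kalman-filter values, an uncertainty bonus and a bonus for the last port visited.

I too am imposing something on every subject: that repetition reaches back one trial. Any longer habit must leak into the free terms. Recently visited ports are the least uncertain, so returning to them would read as avoiding uncertainty, and a drug that weakened the habit could mask a fall in exploration. Extra rats wouldn't remove that bias. People have such habits; in these rats I only suspect them.

Before settling numbers, I'll regress pilot choices on several lags of choices and rewards. If choice effects outlast one trial, I'll use a decaying trace of all visits, with drug shifts on its weight and update rate. I'll also cross-validate Kalman uncertainty against counting the distinct other ports tried since each was last visited, which can fit human choices at least as well. Then I'll simulate power from the best-supported model.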